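Screen spacer lengths in rigid RNA tags for split reporters

In a rigid four-way RNA junction whose MS2 and PP7 hairpins recruit the halves of split NanoLuc, signal does not fall steadily as the spacer between the hairpins lengthens. A 3-nucleotide spacer is bright, 11 nucleotides abolishes signal, and 21 partly restores it. Choosing a spacer by distance alone can therefore leave you with a dark tag instead of one giving up to a few hundred times background. Longer flexible protein linkers add little signal and do not change the best spacer.

The likely explanation is helical phase: the intermediate spacer turns the halves away from each other, and the longer one realigns them farther apart. This is not established, and the dark tag may instead misfold. Changing hairpin stem lengths has little effect even though it should also rotate the proteins. Choose spacers by measured brightness rather than calculated angles, which works under either cause.

For plain split NanoLuc, use the 69-nucleotide M-3-P tag, which has MS2, a 3-nucleotide spacer and then PP7 in the rigid junction. Fuse the low-affinity SmBiT fragment to the MS2 coat protein and LgBiT to the PP7 coat protein. In lysate, expect about ten times the signal of a twelve-copy flexible tag at matched hairpin amounts. Keep MS2 first, because reversing the order abolishes signal for unknown reasons.

If you change the reporter, scaffold or spacer, run a screen. First titrate the RNA, because excess lowers signal. Below that excess, compare matched amounts of your design and tags with 3-, 5-, 7-, 11- and 21-nucleotide spacers in reporter lysate. For new scaffolds, test both hairpin orders. Include no-RNA, binding-defective and flexible-tag controls. The screen identifies working spacers but cannot separate phase from misfolding. If only the flexible tag works, use it or redesign the junction. If nothing works, check the reporter and RNA amounts.

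The loss and recovery occur in one MS2/PP7 scaffold in lysate, and are not established for other junctions, other hairpin pairs, longer spacers or cells. M-3-P itself also works with split firefly luciferase in lysate and split NanoLuc in mammalian cells. The best spacer can shift: energy-transfer (BRET) reporters carrying a fluorescent protein prefer 5 nucleotides to 3.

No screen is needed for established flexible repeats that recruit intact reporters, or when your tag already gives enough RNA-dependent signal in your experiment. Otherwise, use M-3-P for plain split NanoLuc and screen any new combination. Keep your intended spacer if it is near the brightest and well above the negative controls, and switch to the brightest if it is not.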